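A hasty reader assumes that more donor bacteria must deliver a gene-editing plasmid to more recipients. But standard vectors lack the gene that limits repeat mating, so crowded recipients are engaged again and again and can die. Fewer edited cells may result.

Subtractive hybridization, which enriches sequences more abundant in one sample, has a similar trap. A longer first annealing improves enrichment but consumes the single strands needed for the second, so no library may form. By different mechanisms, both steps yield less when overdriven.

Exercise.

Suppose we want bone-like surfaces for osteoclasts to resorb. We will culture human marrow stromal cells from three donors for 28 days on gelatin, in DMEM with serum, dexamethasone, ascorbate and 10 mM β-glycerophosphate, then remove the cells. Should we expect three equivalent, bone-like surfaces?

Solution. One input is supplied lavishly, and beyond an optimum such inputs can spoil the product. Released phosphate corresponds to the donor bacteria or annealing time, and bone-like mineral to the edited cells or library. Release also varies with donor, culture age and feeding, and shifts osteoblast markers. The surfaces may therefore be unequal and partly precipitate, so resorption could misrepresent what happens on bone.

Those methods can be rescued by adding a protective gene or a crowding polymer. Here, change the supply itself. Replace β-glycerophosphate with 3 mM sodium phosphate at pH 7.4. Because laboratories report mixed results, check spare wells from both media for each donor. Extract in 1 M hydrochloric acid and measure calcium and phosphate colorimetrically. Set aside batches with molar ratios well below 1.63, which suggest precipitation even when infrared spectra look acceptable.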